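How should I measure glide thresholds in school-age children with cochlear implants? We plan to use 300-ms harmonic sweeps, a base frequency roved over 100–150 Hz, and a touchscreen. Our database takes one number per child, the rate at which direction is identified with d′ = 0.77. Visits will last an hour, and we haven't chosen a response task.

Your sounds vary in height as well as direction, and an irrelevant dimension can leak into a judgment. In an up/down task, listeners favour "up" for high sounds, so steep falls can be mislabelled. This spoils thresholds read from the upper part of the curve, and is why odd-one-out is often preferred.

Your criterion, however, corresponds to only about 65% correct for an unbiased listener. There the two tasks give similar thresholds, on the limited evidence available, and up/down measures the identification that you want.

So play one sweep and ask "up or down?" Shuffle rates doubling from 0.17 to 11 octaves/s, with ten trials per rate and direction. Plot and fit each direction as usual, allowing generously for lapses, and read off your criterion. Expect an average near 2.5 octaves/s, with a wide spread.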